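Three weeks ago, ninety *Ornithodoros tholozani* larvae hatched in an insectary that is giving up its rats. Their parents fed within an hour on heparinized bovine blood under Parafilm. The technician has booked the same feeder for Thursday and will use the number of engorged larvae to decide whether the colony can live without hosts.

A quick membrane test could wrongly suggest that rats are indispensable. Its count depends on both attaching and drinking, and these larvae apparently are too small to attach. They can still drink, and they survive submersion, so it follows that they should go directly into the blood.

While they are 14–32 days old, immerse groups of five in 100 µL of heparinized bovine blood overnight at 35°C. Then wash them, dry them and house them individually. The best duration is unknown, so time a few tubes first and confirm moulting.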